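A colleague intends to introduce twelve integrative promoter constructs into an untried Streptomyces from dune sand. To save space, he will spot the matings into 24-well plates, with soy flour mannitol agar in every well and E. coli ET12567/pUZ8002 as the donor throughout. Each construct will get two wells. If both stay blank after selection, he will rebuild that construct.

Every well shares one agar, so all could fail with perfectly good constructs. Streptomyces sp. MC1 yields no pSC001 plasmid recipients on soy flour mannitol but does on casein starch agar, where donor S17-1 typically outperforms ET12567/pUZ8002 ten- to thirtyfold.

He should first take one construct through both donors on both agars, using full-size plates containing 10 mM MgCl₂. Spores from one batch get ten minutes at 50 °C and two hours in broth at 37 °C. Each plate receives 10⁷ spores and 10⁷ washed donors, with plasmid-free donors on control plates. After 14–20 hours at 30 °C, he should overlay nalidixic acid and the selective antibiotic at doses suited to his isolate. On day ten he should count every colony type, then restreak and verify both integration junctions by PCR.

"Will casein starch definitely work for my strain?" he might ask.

No. That preference belongs to MC1 with pSC001, which is why both agars go in. He should fill the wells as planned if his usual pairing gives enough verified clones, and otherwise use the winner.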